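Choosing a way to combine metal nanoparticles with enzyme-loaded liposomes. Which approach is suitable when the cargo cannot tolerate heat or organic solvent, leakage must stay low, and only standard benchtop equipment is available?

I'd make the enzyme-loaded liposomes first, then attach preformed nanoparticles to the outside in buffer. This avoids exposing the enzyme to heat, solvent or reducing agents, and barely disturbs the bilayer.

For gold, start with POPC, 30 to 40 mol% cholesterol and 1 to 2 mol% thiol-PEG-lipid. Dry the film thoroughly under vacuum, hydrate with enzyme solution, and hand-extrude through 100 or 200 nm membranes at room temperature. Remove free enzyme on Sepharose CL-4B, since it would coat the metal. Add 5 to 10 nm gold at roughly five to ten particles per vesicle and leave overnight at 4 °C. Test the gold in your buffer first, because citrate colloids aggregate in saline. If it turns blue, replace salt with sucrose at matching osmolarity.

In low salt, the thiol lipid's negative phosphate may repel citrate gold before it can bond, so check that gold elutes with a trial batch of empty vesicles. If it stays free, include just enough cationic lipid, such as DOTAP, to make them positive.

Biotinylated lipid with streptavidin-coated particles is better for other metals or physiological salt, though you'll need to titrate the ratio to avoid clumping. Electrostatic adsorption alone is simplest, but is salt-sensitive and more prone to leakage. If the particles must be inside, add small PEG-coated ones during hydration and accept a low yield.

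Measure enzyme activity with and without detergent, before and after attachment, using a membrane-impermeant substrate. That checks both leakage and enzyme survival.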